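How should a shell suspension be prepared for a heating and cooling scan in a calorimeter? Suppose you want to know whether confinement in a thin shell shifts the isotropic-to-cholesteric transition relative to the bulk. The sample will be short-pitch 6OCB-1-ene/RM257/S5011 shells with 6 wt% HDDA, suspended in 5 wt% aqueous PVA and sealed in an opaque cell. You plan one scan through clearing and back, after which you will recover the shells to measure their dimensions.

Check the degree of hydrolysis on the PVA bottle. In 5 wt% of 80–89% hydrolyzed PVA, which includes the usual 87–89% grade, these shells withstand heating and then burst within seconds of cooling from isotropic to cholesteric. A closed cell hides the loss. Liquid crystal from broken shells still changes phase, so a cooling peak does not show that the shells are whole.

The rupture may occur because residual acetate groups on the PVA mix into the isotropic shell and are expelled as order returns, leaving bare patches. Elastic stress from an anchoring change is another possibility. Either way, shells in 98% or 99+% hydrolyzed PVA stay intact, whereas changing molar mass alone does not save them.

Prepare the sample as follows.

1. Dissolve either 98% hydrolyzed PVA (13–23 kg/mol) or 99+% PVA (85–124 kg/mol) in hot water at 5 wt%. Use it for both aqueous phases.
2. Scan the bulk mixture to find its clearing range.
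3. Generate the shells in the cholesteric state, warming if necessary to about 10 °C below clearing.
4. Anneal for about 12 hours at that production temperature, then load the cell.
5. For a clearing onset near 48.5 °C, start with a program of 5 °C/min to 43 °C, 1 °C/min to 45 °C and 0.3 °C/min to 50 °C, followed by cooling at 3 °C/min to 25 °C. Keep that cooling rate, since survival at other rates is unsettled.
6. Recover the shells and measure them under the microscope.

An irregular texture in the recovered, colored shells is expected and is no reason to reject the run. Highly hydrolyzed PVA also largely or entirely suppresses focal conic domains near clearing, which this measurement does not require.

If your suspension is already made with 87–89% PVA, keep it for work below clearing and make a fresh batch in the 98% grade for the calorimeter.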